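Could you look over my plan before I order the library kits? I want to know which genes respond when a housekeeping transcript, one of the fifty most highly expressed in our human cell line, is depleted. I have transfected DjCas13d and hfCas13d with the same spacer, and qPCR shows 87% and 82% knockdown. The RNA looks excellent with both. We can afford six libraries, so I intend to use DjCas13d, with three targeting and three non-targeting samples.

Spend all six libraries on hfCas13d, keeping your three-versus-three design. Target binding activates Cas13d to cut bystander RNAs, and a transcript this abundant activates a lot of enzyme. DjCas13d can then shift hundreds of genes while rRNA looks intact, and non-targeting controls cannot reveal this because their enzyme stays inactive. Expect far fewer changes with hfCas13d, which is worth five points of knockdown. Results differ between labs, so first co-express an untargeted fluorescent reporter and see whether the targeting guide dims it. Confirm key hits without Cas13.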